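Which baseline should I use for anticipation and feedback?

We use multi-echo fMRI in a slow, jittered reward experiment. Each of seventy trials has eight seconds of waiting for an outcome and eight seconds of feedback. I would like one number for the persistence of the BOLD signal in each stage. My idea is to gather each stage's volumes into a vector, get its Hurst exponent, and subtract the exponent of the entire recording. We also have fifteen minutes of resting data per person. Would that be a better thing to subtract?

Use the resting data, but chop them up first. A vector assembled from brief, event-locked excerpts tends to score higher than its parent recording, landing near rest assembled in a similar way. Your subtraction could make both stages look more persistent through processing alone. Untouched rest is also mismatched, because chopping can lower its exponent a little.

Keep seventy eight-second excerpts per stage, starting at onset and in their original sequence. Make a third vector from seventy eight-second chunks of rest in random order. For each, integrate the mean-centred signal, fit quadratics in windows of length s, and compute the RMS error F(s). Average these curves across sessions and take the log-log gradient over a short-scale stretch that is linear in all three. That is the detrended fluctuation estimate of H.

Now ask, parcel by parcel, whether anticipation differs from feedback or chopped rest. Local contrasts can be substantial when overall means barely differ.

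Evidence across trial timings is thin, so keep your original subtraction as a check on how far assembly shifts your values.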